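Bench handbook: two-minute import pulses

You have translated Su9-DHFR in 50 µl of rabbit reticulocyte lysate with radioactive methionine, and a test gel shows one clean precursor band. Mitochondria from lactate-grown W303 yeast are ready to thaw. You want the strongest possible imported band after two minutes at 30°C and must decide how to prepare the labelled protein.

The imported band comes from precursor that reaches mitochondria, probably escorted by lysate factors bound to its strong presequence.

1. Keep the translation undiluted, because precursor waiting in buffer can aggregate.
2. Skip ammonium sulfate precipitation and urea. Although they unfold DHFR, they can lower Su9 import, probably by stripping those escorts.
3. Add lysate last to warm, energised mitochondria and mix immediately, so that import starts before aggregation.
4. Compare untreated and denatured portions once, because such short pulses are untested. Adopt urea only if it gives more protease-protected mature protein.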